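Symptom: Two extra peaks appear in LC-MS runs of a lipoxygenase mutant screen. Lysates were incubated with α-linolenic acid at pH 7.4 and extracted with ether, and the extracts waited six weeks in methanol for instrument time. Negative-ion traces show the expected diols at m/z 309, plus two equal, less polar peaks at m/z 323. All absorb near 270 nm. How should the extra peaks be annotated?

Likely cause: Methanol has opened an epoxide in the vial. Leukotriene A4 lasts only seconds in buffer, but its 15,16-epoxytriene analogue from α-linolenic acid can apparently survive a half-hour neutral incubation and ether extraction. Storage in methanol then slowly produces equal amounts of two 9-methoxy-16-hydroxy diastereomers of mass 324. Annotating them as enzyme products would credit the mutants with chemistry they never performed.

Remedy: Repeat one incubation, extract with minimal acid, remove water and evaporate without heat. Analyze one portion immediately. Keep a second in dry acetonitrile and a third in methanol, both under argon at −80°C, and rerun them after a similar delay. A pair that grows only in methanol indicates that epoxide survived extraction. Acidic aqueous eluents may open the epoxide, so a missing epoxide peak does not rule it out.

Report confirmed adducts as solvent artifacts, and add their amounts to the hydrolysis diols when estimating epoxide formation. The evidence comes from one enzyme system, and acetonitrile storage is untested, so check the stored portion against the fresh result.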